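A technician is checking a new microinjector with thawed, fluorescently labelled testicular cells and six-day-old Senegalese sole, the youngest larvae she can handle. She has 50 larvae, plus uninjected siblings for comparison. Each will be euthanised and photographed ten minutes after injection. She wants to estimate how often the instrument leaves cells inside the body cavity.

Let d be the probability of delivery, and g the probability that delivered cells colonise the gonad. Weeks after injection, the expected positive fraction is d × g. Because g appears highest as sole begin metamorphosis, around day 10 at 22 °C, injecting younger larvae normally sacrifices incorporation.

Here, however, cavities are scored after ten minutes. Colonisation plays no part, so g drops out and the expected fraction is simply d. She should use her six-day-old larvae as planned, and estimate d as larvae with labelled cells in the cavity divided by larvae injected.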